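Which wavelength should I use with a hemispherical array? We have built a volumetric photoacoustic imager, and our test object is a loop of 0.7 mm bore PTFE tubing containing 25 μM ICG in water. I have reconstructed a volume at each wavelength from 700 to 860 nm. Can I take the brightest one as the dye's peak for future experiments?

Your aqueous ICG is touching PTFE, where it adsorbs and apparently aggregates whatever the detector geometry. Expect more equal bands and a peak around 20 nm redder than in a cuvette, although that figure is thinly supported.

Rescan beside identical loops of copper and nickel sulfate, matched in peak absorbance, and slice perpendicular to each tube. A dye ring beside filled sulfate discs indicates adsorption. Multiply each background-subtracted, whole-tube spectrum by copper's cuvette absorbance divided by copper's signal. If nickel then matches its cuvette curve and ICG does not, don't choose your wavelength from this loop.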